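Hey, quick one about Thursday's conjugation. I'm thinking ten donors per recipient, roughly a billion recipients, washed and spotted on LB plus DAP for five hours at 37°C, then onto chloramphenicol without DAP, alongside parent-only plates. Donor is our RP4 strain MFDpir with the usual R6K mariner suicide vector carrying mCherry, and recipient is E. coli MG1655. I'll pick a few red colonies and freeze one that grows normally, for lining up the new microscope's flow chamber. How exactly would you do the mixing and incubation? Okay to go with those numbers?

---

Can the donor survive your selection? It carries the resistance marker and may be red, so that is my first check. But MFDpir needs DAP, and your selective plates lack it. Washing limits carryover, and the donor-only plate will reveal background, provided it gets the same handling and a similar cell load.

Could the donor deliver something unwanted? Some older RP4 donors transfer phage Mu, but MFDpir was built to be free of it. Could the vector persist as a plasmid? MG1655 lacks pir, so it should not replicate. An occasional clone may integrate the backbone, which hardly matters for aligning a chamber.

Are ten donors per recipient too many? That is about ten billion donors, which makes a thick spot and is more than you need. Crowding may lower the efficiency, but you only want a few colonies. Five hours may produce siblings, and the insertion will make your clone differ from its parent. Would either matter? They would in a library or a fitness comparison. You just need one visible, healthy strain.

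So how would I do it? I would grow the donor with chloramphenicol and 0.3 mM DAP, and the recipient in plain LB, both to late exponential phase. At an OD600 near 1, you need roughly 10 to 12 mL of donor and a tenth as much recipient. Pellet gently and wash twice in antibiotic-free LB. Combine them, pellet again, and resuspend in about 100 µL by gentle pipetting. Spot onto a well-dried LB plus DAP plate, let it soak in, and incubate for five hours at 37°C. Scrape into 1 mL of LB, wash once, and plate neat, tenfold and hundredfold dilutions on chloramphenicol without DAP. Restreak a few red colonies before freezing one.

Yes, go with those numbers. I fully expect more colonies than you need.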